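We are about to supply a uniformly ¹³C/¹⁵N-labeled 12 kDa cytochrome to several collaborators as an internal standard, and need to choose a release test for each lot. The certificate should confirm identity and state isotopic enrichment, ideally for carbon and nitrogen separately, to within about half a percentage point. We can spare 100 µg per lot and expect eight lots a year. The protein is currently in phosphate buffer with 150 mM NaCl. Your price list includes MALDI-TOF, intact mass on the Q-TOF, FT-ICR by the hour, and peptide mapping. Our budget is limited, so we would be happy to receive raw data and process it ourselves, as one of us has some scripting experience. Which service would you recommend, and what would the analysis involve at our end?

I would book FT-ICR time and run a digest of each lot, probably about an hour once the method is established. On small peptides it separates the carbon and nitrogen isotope peaks, which are only 6.3 mDa apart, and accurate peptide masses confirm identity. MALDI-TOF and Q-TOF intact mass give only a combined enrichment.

Digest 20 µg overnight with trypsin at 1:50 in 50 mM ammonium bicarbonate, then remove the phosphate and salt on a C18 tip. Desalt another 10 µg for an intact spectrum in the same session, to confirm the full-length protein. Request at least 300,000 resolving power at your peptides' m/z, with data exported as mzML.

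Choose five to ten heme-free peptides below about 1,200 Da. One dalton below each fully labeled peak is a doublet, whose lighter member contains one ¹²C and whose heavier member contains one ¹⁴N. Divide each area by that of the fully labeled peak to get r. Enrichment is then n/(n + r), where n is the peptide's number of carbons or nitrogens. Report the mean and standard deviation, and check the method once against unlabeled protein's natural abundances.

Calculate the expected intact pattern with a direct centroid calculator such as emass. MATLAB's isotopicdist with only its abundances changed can misplace peaks near full enrichment, making a good lot appear to have the wrong mass.

Batching lots will save setup charges. If a combined enrichment would satisfy your collaborators, Q-TOF intact mass is the economical alternative, while routine peptide mapping is better for confirming sequence than separating the labels.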